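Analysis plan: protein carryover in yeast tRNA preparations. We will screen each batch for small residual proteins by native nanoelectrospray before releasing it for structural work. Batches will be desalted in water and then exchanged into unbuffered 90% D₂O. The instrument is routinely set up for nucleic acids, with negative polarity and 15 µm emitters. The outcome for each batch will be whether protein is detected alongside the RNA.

Protein will be scored in an H₂O aliquot withdrawn before solvent exchange. Screening the final material with routine settings could make contaminated batches look clean, because unbuffered D₂O sprayed from wide emitters suppresses many proteins in negative mode while largely sparing hairpin RNA. We will not assume that tRNA behaves identically.

Any negative-mode D₂O spectrum will be paired with an H₂O run matched for buffer, concentration, emitter and settings. Protein loss greatly exceeding isotope broadening will count as solvent bias. Batches lacking an H₂O aliquot will be screened in positive mode.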